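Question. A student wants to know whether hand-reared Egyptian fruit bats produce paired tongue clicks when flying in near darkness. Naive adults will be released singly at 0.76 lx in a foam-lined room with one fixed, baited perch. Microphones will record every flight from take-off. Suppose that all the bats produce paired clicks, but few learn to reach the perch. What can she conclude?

Model answer. These animals meet the test environment with no preparation, and an environment adequate for exercising a skill may be inadequate for gaining it. Egyptian fruit bats can miss a new perch in light where they would find a familiar one, probably because vision supplies their first knowledge of the layout. That may well explain the poor landings, and it would undermine a claim that they cannot navigate in dim light.

Her conclusion would be at risk only if it depended on their learning the location. Clicks, however, are recorded on every flight, wherever it ends, and a bat that clicks while circling has still clicked. She can conclude that these hand-reared bats produce paired clicks in dim flight, and can run the study as planned without a lit training stage.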